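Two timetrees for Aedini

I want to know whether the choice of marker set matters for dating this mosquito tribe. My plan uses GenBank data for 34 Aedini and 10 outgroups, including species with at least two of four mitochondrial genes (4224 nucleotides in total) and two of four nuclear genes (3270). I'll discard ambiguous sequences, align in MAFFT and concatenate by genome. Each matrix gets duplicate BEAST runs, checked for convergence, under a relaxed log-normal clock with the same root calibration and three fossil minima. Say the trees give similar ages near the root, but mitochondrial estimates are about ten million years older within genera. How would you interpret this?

The disagreement depends on depth. Agreement near the root is largely imposed by the shared calibration, so the nodes within genera are where the markers can show their differences, and there they consistently shift in one direction.

Could missing genes or sampling produce that? Both matrices contain the same species, each with at least two genes, and thousands of aligned sites. BEAST treats gaps as unknown, which mainly widens intervals. Poor overlap might displace an individual node, but is unlikely to push ages across several genera the same way by ten million years.

I would conclude that marker choice does matter for dating Aedini, especially for recent splits. The likeliest cause is mitochondrial saturation: repeated substitutions shorten the estimated deep branches, so the calibrated rate comes out too slow and shallow nodes too old. The comparison alone does not prove that mechanism or make the nuclear dates correct. Present both chronologies, comparing shared nodes with their credible intervals, and treat the gap as uncertainty that either tree alone would conceal.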